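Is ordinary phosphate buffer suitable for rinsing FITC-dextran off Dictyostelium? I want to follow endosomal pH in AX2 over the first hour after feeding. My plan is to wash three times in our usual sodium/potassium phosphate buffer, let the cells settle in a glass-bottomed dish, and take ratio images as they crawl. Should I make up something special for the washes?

Phosphate buffer is fine. Salt becomes a concern once you break the cells: AX2 vesicles isolated in over about 25 mM monovalent ions clump and lose their acidity. Not every lab sees the same thing, so people isolating them should work fast in low-salt sucrose and compare pH and clumping with their normal buffer.

Your cells stay intact throughout. Their endosomes remain surrounded by cytoplasm and are never directly exposed to the wash. Rinse gently in your usual phosphate buffer, keep the timing consistent, and start imaging.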